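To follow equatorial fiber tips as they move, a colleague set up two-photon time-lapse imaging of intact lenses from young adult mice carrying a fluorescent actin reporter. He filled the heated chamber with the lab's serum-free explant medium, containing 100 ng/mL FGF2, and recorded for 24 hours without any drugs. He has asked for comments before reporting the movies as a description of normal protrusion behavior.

These recordings should be repeated at about 1 ng/mL FGF2. The explant dose induces differentiation and is roughly a hundred times what a whole lens needs for maintenance. Even 5–25 ng/mL quiets basal protrusions and tightens tip packing, so the movies probably understate normal activity. Removing FGF2 entirely would provoke extra protrusions. Because the lower dose is only qualitatively supported and may still reduce lamellipodia, he should compare his final frames with freshly fixed lenses, aligned at the fulcrum, checking for both smooth young hexagons and lamellipodia farther posteriorly.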